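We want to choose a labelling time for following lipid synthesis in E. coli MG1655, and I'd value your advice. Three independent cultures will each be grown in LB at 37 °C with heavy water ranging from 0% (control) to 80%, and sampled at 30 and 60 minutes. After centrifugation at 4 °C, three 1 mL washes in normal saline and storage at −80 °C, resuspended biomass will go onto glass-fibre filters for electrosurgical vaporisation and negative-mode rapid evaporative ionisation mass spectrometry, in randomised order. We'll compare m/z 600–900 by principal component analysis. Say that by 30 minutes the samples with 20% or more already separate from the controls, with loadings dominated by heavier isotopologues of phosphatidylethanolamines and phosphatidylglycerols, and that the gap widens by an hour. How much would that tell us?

Heavy water could label molecules by simple exchange as well as by metabolism. In these phospholipids, however, only the few hydrogens on oxygen and nitrogen exchange readily, and three washes in ordinary saline will reverse that while diluting residual heavy water by roughly a thousandfold or more. Mimicking the result would require substantial enrichment to survive washing. Acyl-chain carbon–deuterium bonds survive, but need enzymes to form.

Heavy water also slows growth, particularly towards 80%, and may alter lipid composition. That would mainly change the proportions of lipid species, so it cannot explain loadings dominated by heavier isotopologues, and its effect at 20% should be small. Saline can add chloride adducts, while freezing, filters and vaporisation affect ion yield, but the controls share all these steps, and run order is randomised.

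The result would therefore be good evidence of new phosphatidylethanolamine and phosphatidylglycerol synthesis, detectable within 30 minutes and accumulating by 60, as expected for cells doubling roughly every 20 to 30 minutes. Thirty minutes at 20% is a sensible choice under these conditions, with an hour giving more signal. Principal component distances are not synthesis rates, which would require fitting the isotopologue distributions.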